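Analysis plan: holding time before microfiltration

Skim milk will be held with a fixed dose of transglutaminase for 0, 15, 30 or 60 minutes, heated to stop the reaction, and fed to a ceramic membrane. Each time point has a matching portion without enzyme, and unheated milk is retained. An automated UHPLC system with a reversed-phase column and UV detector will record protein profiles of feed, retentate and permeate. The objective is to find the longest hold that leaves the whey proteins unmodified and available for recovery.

The treated feed and retentate will contain cross-linked casein, which was absent from the milk used to validate the assay. Such products probably co-elute with whey proteins, so peaks may grow while monomers decline. A sharper column does not guarantee their separation, and UHPLC areas will therefore not decide the holding time.

The primary endpoint will be whey monomer band intensity in the feed, measured by calibrated densitometry on non-reducing 4–20% SDS-PAGE and divided by that of the time-matched control. Unheated milk will show the contribution of heat. A hold will pass only if replicate measurements exclude a loss larger than a margin fixed beforehand.

Treated-to-control peak ratios exceeding one beyond repeatability will be flagged as interference. Ratios close to one will be classed as inconclusive.

For bulk transmission, both streams will be acidified to pH 4.6, filtered at 0.45 µm and analysed by Dumas combustion. Protein is nitrogen × 6.38, corrected for dilution and non-protein nitrogen, and transmission is permeate divided by retentate concentration. Filtrates will also be run on gels to detect acid-soluble cross-linked material.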